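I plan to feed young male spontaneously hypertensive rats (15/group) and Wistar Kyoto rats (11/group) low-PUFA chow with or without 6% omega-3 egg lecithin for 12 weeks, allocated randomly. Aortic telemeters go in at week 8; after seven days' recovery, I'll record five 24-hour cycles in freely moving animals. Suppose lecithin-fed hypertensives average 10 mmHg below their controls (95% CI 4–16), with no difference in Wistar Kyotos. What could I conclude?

I first wonder whether the supplemented rats might simply move less, since activity raises blood pressure. If pressure is roughly 10 to 20 mmHg higher during movement than at rest, even a ten-percentage-point change in time spent active shifts the daily mean by only 1 to 2 mmHg. Explaining 10 mmHg would take a drastic behavioural change, which I have no reason to expect from lecithin and which the telemeters' activity signal should reveal.

Next I consider whether the effects of surgery cancel. Seven days is a fairly short recovery, but both groups have the same operation and interval, and pressure rhythms have usually largely returned by then. The diet would have to alter recovery enough to sustain a 10 mmHg gap over five more days. I think that unlikely unless the gap visibly shrinks across the recordings.

I also ask what separates the two diets. Egg lecithin brings choline, phospholipid and other fatty acids along with its omega-3, and the control chow is low in PUFA. At 6% of the diet, these are substantial differences. They belong to the supplement being tested, so they leave the comparison valid, but they limit what I can say about the active ingredient.

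I would conclude that adding this lecithin to low-PUFA chow lowers 24-hour pressure in young male hypertensive rats by about 10 mmHg, plausibly 4 to 16, most likely by blunting the development of hypertension. That applies to about weeks 9 to 10, when the recordings occur. The Wistar Kyoto result suggests a smaller or absent effect at normal pressure, although I would need the strain-by-diet interaction to claim that the strains respond differently. To credit omega-3 specifically, I would add an energy-matched ordinary egg lecithin group, and to claim a benefit beyond correcting low PUFA intake, I would test it on standard chow.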